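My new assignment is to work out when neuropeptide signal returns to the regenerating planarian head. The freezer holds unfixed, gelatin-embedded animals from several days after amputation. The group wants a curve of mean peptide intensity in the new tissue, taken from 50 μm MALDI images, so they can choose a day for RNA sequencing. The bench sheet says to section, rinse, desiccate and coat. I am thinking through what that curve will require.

The curve is only meaningful if the new tissue survives preparation. Rinsed planarian sections can crack in a desiccator, and the regenerating tip is especially delicate. If I average over gaps, I could mistake damage for late peptide expression and recommend the wrong day. Nitrogen would not help, since the likely culprit is capillary stress from evaporation itself.

I will therefore use critical point drying for every time point. After 10 s in ice-cold 150 mM ammonium acetate and 30 s in isopropanol, each section goes straight under isopropanol in the dryer. It must stay wet. I will fill with liquid CO₂, purge for at least 4 min, hold above 1200 psi and 31 °C for 4 min, bleed slowly to 550 psi while warm, and vent before coating.

Peptide recovery with this treatment is unquantified, so I will compare intensity and localization with desiccated neighbors first. Photographs before rinsing and after drying will reveal any remaining losses, which I will treat as missing data instead of zeros.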